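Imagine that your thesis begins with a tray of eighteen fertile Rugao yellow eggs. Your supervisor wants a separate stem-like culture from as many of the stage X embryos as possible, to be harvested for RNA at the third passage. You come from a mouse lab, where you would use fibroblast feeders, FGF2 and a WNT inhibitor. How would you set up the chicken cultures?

Your biggest decision is which fibroblasts go under the cells. Most of you would reach for primary mouse embryonic fibroblasts, or MEFs. Do that, and most of the cells will differentiate, leaving you with perhaps two cultures from the whole tray. You might then add another WNT inhibitor, but that won't rescue them. Use the STO mouse fibroblast line, and you can expect colonies from nearly every egg. We know that the feeder is responsible, though not why. MEFs may be wrong for the job altogether, or particular preparations may be weak.

So prepare STO in the routine way. Give it two hours in mitomycin C at 10 micrograms per millilitre, freeze it, and thaw it onto 0.1% gelatin the day before you open the eggs. Dissociate each area pellucida and give it its own well in a 24-well plate. Feed with avian knockout serum replacement medium containing 2 micromolar IWR-1, 2.5 micromolar XAV-939 and 4 nanograms per millilitre FGF2.

Resist being generous with FGF2, because at 10 or 20 the cells passage less well. Could you keep your single inhibitor? On STO, that gives colonies from roughly three embryos in four, and you would need to check their passaging and pluripotency. With just eighteen eggs, use both.

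You get about six passages before growth slows and differentiation sets in, so your harvest fits. For long-term culture you would turn to something else, such as Buffalo rat liver-conditioned medium on STO.

If you want to use your MEFs, make them earn it. Pool spare embryos, seed one embryo's worth per well on each feeder at the same live feeder density, and score colonies after two or three days. If STO wins, stay with it. If both thrive, your MEFs will do. If both fail, inspect feeder preparation, medium, embryos and handling. Run that same check for any new breed, species or medium. These eighteen eggs go on STO.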